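Dear colleague,

When is a silent cell telling you anything about signalling? Budding yeast tolerate sorbitol alone, but many die, for unknown reasons, when mating pheromone accompanies it. The dead stop making fluorescent reporters and can glow red, so two responses that coexist in living cells look mutually exclusive. A treatment can disable the very cells you are questioning. Now to your plan.

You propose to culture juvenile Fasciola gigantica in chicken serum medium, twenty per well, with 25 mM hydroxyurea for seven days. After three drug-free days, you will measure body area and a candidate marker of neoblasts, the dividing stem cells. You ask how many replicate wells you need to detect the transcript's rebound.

Your calculation assumes that cells will still respond after a long, heavy exposure. Injury builds with dose and time, and injured cells give a convincing negative. Your neoblasts correspond to the yeast, and your transcript to their reporter. If they cannot restart, more wells will only make you surer about rejecting a good gene. Unlike the yeast, though, they are not known to die, so test their function instead of relying on a death stain.

In juvenile Fasciola hepatica, this regimen cannot be treated as reversible. Three days after washout the worms are growing, yet nuclei labelled with EdU, which marks DNA synthesis, remain scarce. A neoblast transcript should therefore stay low. The evidence is thin, but I suspect the same in your species. Pilot lower doses, shorter exposures and longer washouts, giving a final 24-hour EdU pulse beside age-matched controls. Calculate replicates for a rebound only at a dose where labelling falls and then returns.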